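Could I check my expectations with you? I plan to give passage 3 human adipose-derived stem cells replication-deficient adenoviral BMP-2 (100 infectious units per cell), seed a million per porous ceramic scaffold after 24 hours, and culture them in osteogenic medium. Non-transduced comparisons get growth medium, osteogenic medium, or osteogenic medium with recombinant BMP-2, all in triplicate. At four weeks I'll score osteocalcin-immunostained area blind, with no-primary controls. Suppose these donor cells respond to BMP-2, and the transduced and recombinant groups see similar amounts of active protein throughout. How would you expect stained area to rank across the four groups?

I'd expect the transduced and recombinant BMP-2 groups to come out highest and close together, followed by osteogenic medium alone, with growth medium lowest.

Starting at the bottom, cells in growth medium have little reason to make osteocalcin. A calcium phosphate ceramic may nudge them along, so I wouldn't be surprised by a few patches. Osteogenic medium should give more, and four weeks is a reasonable time for this late marker to appear. Since your donor cells respond to BMP-2, adding it should push differentiation further through Smad signalling, Runx2 and osterix. The receptors respond to active protein whether it was secreted or pipetted in, so similar exposure should give similar staining.

I do wonder about the virus itself, because only one group gets it, and slower proliferation could mean less tissue to stain. To change the ranking, though, it would have to cause substantial cell loss or a lasting arrest. Is that likely here? A hundred infectious units per cell is an ordinary dose for these cells, which take up adenovirus rather inefficiently, and the vector can't replicate. You're also seeding a million cells per scaffold after transduction, so coverage doesn't depend on many rounds of expansion. Proliferation will slow in all the osteogenic groups as they crowd and differentiate, and a brief early lag should count for little by week four. Cells that keep supplying that much active BMP-2 are evidently functioning, too. I wouldn't expect it to alter the order.

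With triplicates, either BMP-2 group might edge ahead through ordinary scaffold variation, and I'd treat a small gap as unresolved. The differences I'd expect to see are the step from growth medium to osteogenic medium and the further step with BMP-2 by either route.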